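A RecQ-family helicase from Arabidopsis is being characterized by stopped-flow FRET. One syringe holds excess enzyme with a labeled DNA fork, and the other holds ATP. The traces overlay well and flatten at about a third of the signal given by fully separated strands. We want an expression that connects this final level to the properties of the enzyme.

First repeat the measurement with the enzyme preincubated in ATP and magnesium, starting the reaction with DNA. Match final concentrations and preincubation time, say five minutes, between the two orders.

A simplified model shows why. Let a be the productive fraction of enzyme at mixing, k the unwinding rate constant if all enzyme were productive, and λ the rate constant for activity loss. Ignoring reannealing, the unwound fraction obeys

dF/dt = ka·exp(−λt)(1 − F).

Integrating from F(0) = 0 gives

F(∞) = 1 − exp(−ka/λ).

Only the product ka appears, so one trace cannot distinguish a weak enzyme from a capable one that left the syringe in an unproductive state. Swapping the order changes that history while holding the final mixture constant, and it can roughly double the plateau.

The model is illustrative. The effect is known from one yeast helicase, and its cause is unsettled, so let your comparison decide. Confirm that any gain vanishes with an ATPase-dead mutant, and report each plateau with its order. If the orders agree, examine reannealing, inactivation and ATP depletion.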